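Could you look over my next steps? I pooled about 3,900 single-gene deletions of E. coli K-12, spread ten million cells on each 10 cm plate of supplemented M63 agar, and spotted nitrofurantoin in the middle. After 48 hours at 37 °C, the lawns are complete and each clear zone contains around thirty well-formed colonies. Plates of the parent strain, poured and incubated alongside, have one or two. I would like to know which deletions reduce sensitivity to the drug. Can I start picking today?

The usual approach is to score at 48 hours, and its flaw is that resistant cells can still be too inhibited to see when the lawn is finished. That problem arises with sulfonamides, whose plates need about a week. Your drug is nitrofurantoin, which is not a sulfonamide. With this species, medium and temperature, two days generally suffices for other drug classes, and you already have well-formed colonies in clear excess over the controls. Go ahead and pick today.

1. Photograph all the plates and record the counts inside each zone. The few colonies on the parent plates show the background from spontaneous mutation or fading inhibition over the same period.

2. Confirm coverage. Expected cells per strain under selection equal (cells plated / number of strains) × (selective band area / plate area). Taking about 200 mm² for the band just inside the zone edge and 7,850 mm² for the plate, you have roughly 65 cells per strain, which is ample.

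3. Pick well-separated colonies from inside the zone, up to about 48 per plate, and identify the deletion in each by sequencing. At your counts, you can take them all.

4. Call a gene only when at least two separate colonies carry its deletion. A single colony could owe its growth to an unrelated spontaneous mutation.

5. Mix each candidate 1:500 with the parent, repeat the assay with the same 48-hour incubation, and identify four colonies from inside the zone. Recovering the candidate three or four times is strong confirmation.

Report the confirmed deletions as reducing nitrofurantoin sensitivity under these conditions. The list may omit very small effects, and it cannot include essential genes. Check the neighbours of each hit as well, because a deletion can disturb an adjacent gene. None of these limits is a reason to postpone picking.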